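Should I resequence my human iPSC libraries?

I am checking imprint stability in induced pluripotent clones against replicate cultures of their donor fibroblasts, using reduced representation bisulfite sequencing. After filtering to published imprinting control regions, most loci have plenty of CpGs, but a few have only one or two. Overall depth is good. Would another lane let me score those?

Go back to the unfiltered calls before paying for more reads. Published intervals can split or shorten the real imprinted region, so a deeply sequenced cluster may be sitting a few hundred bases away, removed by your filter.

Plot all CpGs with at least 20 reads in every sample, covering each locus, any spaces between its intervals, and 1–2 kb on either side. Look for runs that are about half methylated in the fibroblasts and drop sharply in affected clones. Join intervals bridged by such a run, and move an edge to the last adjoining CpG that behaves this way across replicates. Don't widen everything by a fixed amount, because nonimprinted DNA dilutes the score.

Using identical boundaries for all samples, average 100 × methylated reads / total reads over every qualifying CpG, significant or not. Report scores and site counts before and after.

Support for this comes from very few mouse loci, so verify important changes with independent clones or allele-specific reads. If the surroundings are empty too, you do have a coverage problem.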